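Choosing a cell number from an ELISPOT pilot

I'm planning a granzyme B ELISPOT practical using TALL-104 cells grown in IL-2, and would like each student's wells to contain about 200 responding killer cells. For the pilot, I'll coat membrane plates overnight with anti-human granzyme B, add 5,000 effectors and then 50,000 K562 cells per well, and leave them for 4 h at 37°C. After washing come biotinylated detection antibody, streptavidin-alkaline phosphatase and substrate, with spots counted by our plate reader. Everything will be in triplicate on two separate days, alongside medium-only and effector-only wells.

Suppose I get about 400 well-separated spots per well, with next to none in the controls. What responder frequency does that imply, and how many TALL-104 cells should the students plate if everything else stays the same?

The calculation depends on each spot marking one effector, so it is worth asking what else in the well could make one. The K562 cells are the obvious candidate, because they are so numerous and your controls don't include them alone. If just 0.8% released granzyme B, they would account for all 400 spots. However, K562 is an erythroleukaemia line without cytotoxic granules and is a standard negative background in this assay. Granzyme delivered into a dying target came from an effector at the same site, so it is unlikely to create many separate spots. A target-only well is a cheap confirmation, but I would expect it to be blank.

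The other ingredients are largely covered. IL-2 keeps TALL-104 cells armed, and any release caused by it, by handling or by contact with the coated membrane would appear in your nearly empty effector-only wells. Those and the medium wells also argue against antibody aggregates and substrate precipitate.

The remaining question is whether counts scale when you reduce the effectors. Keeping 50,000 targets raises the excess from tenfold to twentyfold, which would matter if effectors had been competing for targets. They already have plenty, and the density of targets on the membrane stays the same, so each effector's chance of contact should barely change. Well-separated spots also mean that merging is not appreciably lowering the pilot count.

Your responder frequency is therefore 400 out of 5,000, or about 8%, meaning cells that release detectable granzyme B against K562 within four hours. Have the students plate 2,500 TALL-104 cells per well with the same 50,000 K562 cells, which should give about 200 spots. Keep the interval since the last IL-2 feed the same as in the pilot.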